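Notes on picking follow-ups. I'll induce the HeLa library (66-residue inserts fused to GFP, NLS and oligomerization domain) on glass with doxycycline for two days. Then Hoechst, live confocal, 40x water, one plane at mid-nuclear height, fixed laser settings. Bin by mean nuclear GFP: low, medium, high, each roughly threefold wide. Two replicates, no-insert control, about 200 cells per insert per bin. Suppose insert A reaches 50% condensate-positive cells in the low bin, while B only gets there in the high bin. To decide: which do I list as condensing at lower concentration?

We are using mean nuclear GFP as a stand-in for concentration, so let's ask whether one slice could put cells in the wrong bins. A mid-nuclear confocal plane samples a roughly fixed optical thickness, and diffuse protein is fairly well mixed through the nucleoplasm. Focus differences and bright condensates inside or outside the plane might shift the mean by tens of percent, as a rough estimate. That can move cells across a neighbouring boundary. But we have a whole threefold bin between low and high, and their centres are about ninefold apart. To reverse the order, we would need a severalfold error specific to one insert, which is unlikely with the same fluorophore, localisation and settings.

We could also miss condensates if B makes only a few small ones that often lie outside the plane. That would delay its apparent 50% crossing. To explain this gap, though, B would have to be condensing already in the low bin and remain mostly undetected throughout the medium bin, even as extra protein makes its condensates larger or more numerous. Nothing here suggests that, and the two-bin separation gives us a good margin.

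So we list A as condensing at the lower concentration. The difference is roughly ninefold by bin centres, although the bins are too coarse to make that a precise threshold ratio. The ranking applies to these inserts in the shared GFP, NLS and oligomerization construct, which is what we need for choosing follow-ups.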